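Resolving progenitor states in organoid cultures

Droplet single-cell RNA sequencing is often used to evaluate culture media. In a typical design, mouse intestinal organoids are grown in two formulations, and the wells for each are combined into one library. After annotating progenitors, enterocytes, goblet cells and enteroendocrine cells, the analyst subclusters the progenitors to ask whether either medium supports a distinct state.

Feature selection should begin while all lineages are still present, because progenitors alone cannot reveal whether a difference runs through a whole library. Compare the two libraries within each lineage, and flag genes whose log2 fold change is above 1 in all of them or below −1 in all of them. Treat isolated, functionally unrelated genes as suspects, and preserve recognizable biological programs.

In mouse material, pay particular attention to Cmss1 and Cdk8. Both can rise library-wide and divide otherwise similar cells, yet conventional mitochondrial, ribosomal and stress lists omit them. Misassigned ribosomal RNA reads are a plausible but unconfirmed explanation, and the lineage comparison shows whether a given dataset is affected.

Before scaling and PCA, remove these two genes, Gm42418, Malat1 and the reviewed suspects from the variable features, in addition to the conventional exclusions. Leave the count matrix intact. Compare clusterings made with and without this removal, and favor states that keep coherent markers. A medium can itself alter every lineage, so independent libraries are required to establish its effect.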